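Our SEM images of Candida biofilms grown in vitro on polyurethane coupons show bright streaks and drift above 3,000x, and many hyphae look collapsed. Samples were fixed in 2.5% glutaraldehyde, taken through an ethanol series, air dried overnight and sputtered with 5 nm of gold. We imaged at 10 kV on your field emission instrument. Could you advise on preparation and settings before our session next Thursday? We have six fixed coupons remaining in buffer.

The streaks and drift are most likely charging, and the collapse comes from air drying. Your remaining coupons should be fine with these changes:

- Post-fix in 1% osmium tetroxide for an hour if available, then dehydrate through to three changes of 100% ethanol.
- Critical point dry, or use 1:1 ethanol and HMDS, then two ten-minute changes of pure HMDS, and evaporate in a fume hood. Check a blank coupon first, as polyurethane can swell.
- Run silver paint from the coupon's top edge to the stub, and sputter about 10 nm of platinum or gold/palladium with tilt and rotation.
- Start at 2 to 3 kV, low probe current and about 5 mm working distance, averaging fast scans.

Process two coupons first and store them desiccated. If charging persists on Thursday, add another 5 nm or try 1 kV.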